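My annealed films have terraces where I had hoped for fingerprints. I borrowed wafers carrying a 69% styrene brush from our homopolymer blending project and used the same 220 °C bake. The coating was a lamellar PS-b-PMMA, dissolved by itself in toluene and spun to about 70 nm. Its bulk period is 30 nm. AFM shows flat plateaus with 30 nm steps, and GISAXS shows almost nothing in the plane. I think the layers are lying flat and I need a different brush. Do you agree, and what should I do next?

Yes, your reading is right, and a brush with 55–60% styrene is the appropriate remedy.

Lamellae can stand on a 69% brush when the film contains a large fraction of homopolymer near 1 kg/mol. The likely reason is that both kinds of short chain seek the substrate, and vertical layers let both reach it. You dissolved the diblock by itself, so this does not arise. For your material, the borrowed surface simply prefers PS and encourages flat layers.

1. Record the existing sample as parallel lamellae. Steps one period high are characteristic of a layered film whose starting thickness does not fit the stack. The weak in-plane scattering agrees, because reflections from horizontal layers can sit behind the beamstop.

2. Clean fresh wafers and graft a random copolymer with about 57% styrene. Wash off the unbound material, then check uniformity by ellipsometry and water contact angle.

3. Spin the same diblock at several thicknesses, including about 30 nm and your present 70 nm. The substrate generally has an easier time controlling a thinner film.

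4. Repeat the 220 °C bake under vacuum or nitrogen. Include one borrowed wafer with a matching coating so that you can isolate the effect of the brush.

5. Repeat the AFM. Successful films should be level, with a fingerprint texture of roughly 30 nm pitch.

6. Look in GISAXS for an in-plane primary peak near 2π/(30 nm), or 0.21 nm⁻¹. Higher orders should fall at integer multiples, although even orders can be weak. A ring would indicate randomly oriented material.

7. Image a cross-section to establish that the standing layers continue to the substrate.

If terraces survive in patches, check the grafting quality and then adjust the styrene content within the usual window.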